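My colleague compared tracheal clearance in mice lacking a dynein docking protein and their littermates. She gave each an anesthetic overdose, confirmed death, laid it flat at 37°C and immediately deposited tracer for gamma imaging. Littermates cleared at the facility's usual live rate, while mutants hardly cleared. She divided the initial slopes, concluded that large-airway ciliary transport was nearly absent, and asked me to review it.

A slope ratio can mislead when mice are breathing, because exhalation can maintain most tracer clearance despite motionless cilia. Her animals were dead before the tracer went in, so airflow contributed nothing. Her calculation stands, and she should report 100 × mutant slope/littermate slope as planned. Results with this assay differ between laboratories, which makes it worth checking controls against the local live rate, and hers already match. I agree that the mutants have almost no ciliary transport at the measured site.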